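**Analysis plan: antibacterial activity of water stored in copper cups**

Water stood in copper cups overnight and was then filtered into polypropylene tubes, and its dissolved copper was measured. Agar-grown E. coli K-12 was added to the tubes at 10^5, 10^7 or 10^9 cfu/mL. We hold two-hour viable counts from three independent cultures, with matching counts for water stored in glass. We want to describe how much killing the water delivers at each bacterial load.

We will treat dissolved copper as a finite dose and allow killing to depend on cell density.

That reasoning can fail when a wet film rests on copper metal. There, log reduction may barely change with density, and a binding calculation can badly underestimate killing. Continued ion release and contact killing are possible explanations, although laboratories disagree about the pattern and anyone using coupons should verify it. Our water left the cups before it met the bacteria. There was no metal to touch or to resupply ions, so the conventional analysis is appropriate.

1. For each culture and density, we will calculate R = log10(count in glass-stored water / count in copper-stored water).
2. Samples without colonies will give lower bounds on R, based on the detection limit.
3. We will regress R on log10 density, accounting for culture and treating those bounds as censored, and report the slope with its confidence interval.
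4. We will report R separately for each load. A decline will be read as consistent with more cells sharing a limited amount of copper.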